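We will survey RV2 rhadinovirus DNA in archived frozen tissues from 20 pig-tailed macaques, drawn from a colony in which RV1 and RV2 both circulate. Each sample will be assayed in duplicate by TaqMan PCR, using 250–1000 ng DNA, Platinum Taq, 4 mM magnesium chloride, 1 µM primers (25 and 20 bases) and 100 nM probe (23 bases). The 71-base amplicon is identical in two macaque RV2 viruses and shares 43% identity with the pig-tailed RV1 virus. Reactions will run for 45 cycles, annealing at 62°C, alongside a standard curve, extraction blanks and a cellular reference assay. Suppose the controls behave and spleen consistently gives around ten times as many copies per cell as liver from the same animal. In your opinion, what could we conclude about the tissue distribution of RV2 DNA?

My signal comes from probe cleavage, which needs both primers to amplify a template that the probe also binds. Could RV1 supply that in a co-infected animal? The oligonucleotides cover 68 of the 71 bases, so 43% identity puts about 40 mismatches across their binding sites. Even with generous primer and magnesium concentrations, I cannot see all three working at 62°C. Tissue containing only RV1 should stay negative, and the clean blanks argue against contamination.

Could liver be hiding signal? Inhibition or degradation would have to suppress the viral assay tenfold more than the cellular reference, consistently across animals. With such a short amplicon and well-behaved controls, that seems unlikely. Polyploid hepatocytes mean that my denominator is really diploid genome equivalents, but that effect should be far short of tenfold.

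I would conclude that RV2 DNA really is about ten times more abundant per cell equivalent in spleen than in liver in these animals, provided the liver values lie within the standard curve. That fits a lymphotropic virus in a lymphocyte-rich organ. It does not identify the infected cells or distinguish latency from replication, and the lower liver signal could come from blood or resident lymphocytes.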